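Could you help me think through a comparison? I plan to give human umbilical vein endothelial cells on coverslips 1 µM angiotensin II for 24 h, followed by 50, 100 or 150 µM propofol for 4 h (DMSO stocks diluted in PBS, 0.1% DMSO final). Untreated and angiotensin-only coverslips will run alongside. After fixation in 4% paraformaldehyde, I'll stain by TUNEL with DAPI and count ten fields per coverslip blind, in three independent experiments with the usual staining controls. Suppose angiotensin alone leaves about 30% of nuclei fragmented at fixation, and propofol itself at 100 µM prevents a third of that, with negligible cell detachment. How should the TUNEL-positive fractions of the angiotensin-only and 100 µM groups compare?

Let's start with what TUNEL sees. The transferase labels free 3′ DNA ends, so a nucleus lights up when its DNA is extensively broken, and DAPI gives us the denominator. Since detachment is negligible, we aren't losing dead cells from one group and mistaking that for protection. We might wonder how much a four-hour treatment can prevent after a full day of angiotensin, because it won't mend nuclei that have already fragmented. That matters for whether your supposition comes true, but here we are taking the one-third reduction at fixation as given.

What else could move the signal? The propofol coverslips receive DMSO, and the angiotensin-only ones, as described, do not. DMSO can scavenge radicals, and at high concentrations it injures cells. To mimic or erase our effect, though, it would have to shift about ten nuclei in every hundred within four hours. At 0.1%, a level endothelial cells generally tolerate well, and arriving after most of the insult, that is very unlikely. Nor should it affect the staining, because the solvent is washed away before we add the enzyme.

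Now let's imagine that propofol did nothing. We would expect roughly 30% in both groups, with no trend across doses, since all three doses carry the same DMSO. Necrotic nuclei can also label, so TUNEL alone doesn't establish the mode of death, but that doesn't disturb a comparison of DNA fragmentation.

So we should see about 30% TUNEL-positive nuclei with angiotensin alone and about 20% with 100 µM propofol, a fall of ten percentage points, or a ratio of roughly two-thirds. Adding 0.1% DMSO to the angiotensin-only coverslips for the last four hours would make the match exact, but we shouldn't expect it to change those numbers.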